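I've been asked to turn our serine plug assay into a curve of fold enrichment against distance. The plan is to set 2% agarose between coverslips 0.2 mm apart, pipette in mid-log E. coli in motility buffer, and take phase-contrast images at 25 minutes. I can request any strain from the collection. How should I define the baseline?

Whatever I divide by must have the same access to every position as the test cells do. Filling a chamber around a solid object doesn't guarantee that. A film of the earlier liquid probably stays against the object, and anything without propulsion enters it very slowly, however well mixed the suspension is.

My first instinct would be a strain without flagella, since it can't chase serine. But it couldn't cross that film promptly either. I should expect almost none beside the agarose, with numbers climbing to a plateau farther out. As that denominator approached zero, even indifferent swimmers would look enormously enriched.

So my baseline has to swim without responding. I'll request a motile mutant lacking the serine receptor and give it serine plugs, which also covers serine metabolism. I'll run the parent against buffer plugs too. For each condition I'll image opposite sides of four plugs at 25 minutes, put zero at the gel edge itself, and count in 10 µm strips. After scaling each curve to its own distant plateau, I'll divide the test curve by those of the swimming controls.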